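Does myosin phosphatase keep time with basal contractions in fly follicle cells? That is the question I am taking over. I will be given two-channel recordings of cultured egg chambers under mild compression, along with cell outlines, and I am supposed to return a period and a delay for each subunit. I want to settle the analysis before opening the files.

The outlines make it tempting to take one mean per cell. That would show myosin's pulses but leave both phosphatase subunits looking almost featureless. Their oscillation appears where myosin collects, with the same period and a lag near one minute.

So I will put a small medial region there, lock it to the cell, and compare its traces with the outline means. After bleach correction and division by the mean, I can get the period from the first nonzero-lag autocorrelation peak. The delay is the τ giving the largest corr[myosin(t), subunit(t + τ)], positive if the subunit is late. I should also resize the region and ask for inert-fluorophore recordings to check for contraction and focus effects.

If, as seems likely, the patch fills at the expense of the surrounding basal surface, the summed signal outside it should drop by about what the patch adds. I will claim redistribution only on finding that balance. The periods and delays I hand back will come from the small region.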